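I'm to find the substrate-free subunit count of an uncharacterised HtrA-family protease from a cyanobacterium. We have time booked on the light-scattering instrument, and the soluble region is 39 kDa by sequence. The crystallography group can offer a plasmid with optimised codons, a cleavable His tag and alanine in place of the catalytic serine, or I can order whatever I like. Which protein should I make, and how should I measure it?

Borrowing would be quick, but I'd be weighing a deliberately broken enzyme and putting the working enzyme's name on the result. A change chosen to stop chemistry carries no guarantee about what else it leaves alone, and an accurate instrument can't tell me that I loaded an unrepresentative molecule.

There is a precedent in this family. One Gram-positive HtrA ectodomain is a monomer, yet its Ser→Ala form comes out mainly hexameric. I can't assume that mine behaves likewise, but overcounting is the error to suspect. Nor can I assume a monomer, since many Gram-negative HtrAs really are trimers or larger.

Could I just refold the borrowed protein to shed any bound peptides? No, because the cause is unknown and the substitution would still be there.

So the assignment must rest on wild type. I'll order it with the same boundaries and tag, purify both natively, and see whether self-digestion actually occurs before designing around it. Once I have full-length protein that cuts β-casein, I'll run both through the sizing column with light scattering at 10, 50 and 200 µM. Agreement would clear the mutant for later use. If they disagree, I'll report the wild-type count, and if intact wild type proves unobtainable, I'll call the answer provisional.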